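You might decide that high potassium barely switches on activity genes in a dissected fly brain, if you harvested at the 60 minutes that suits stimulation by light. Wait until 90, and the response is much stronger. Nobody knows why it lags.

You might also decide that tying a sea slug's nerve does nothing to its peptide staining, if you looked after one day, as transport speeds suggest. After three days, the disconnected side fades, probably because its axons degenerate.

The mechanisms needn't be related. Each mistake comes from using a faster process's clock.

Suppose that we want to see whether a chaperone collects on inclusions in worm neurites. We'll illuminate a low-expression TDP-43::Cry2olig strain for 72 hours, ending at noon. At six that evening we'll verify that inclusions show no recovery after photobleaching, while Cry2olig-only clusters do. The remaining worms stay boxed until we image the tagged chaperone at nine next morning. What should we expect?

Notice that our last look comes when the quick control has loosened up. That's our 60-minute harvest, or our one-day nerve, and the fusion may merely be running behind. By morning it will have had 21 hours. We could see few chaperone spots and reject recruitment, when there is little left to be recruited to.

Analogy can't give you the timing, which has to be observed. These inclusions can be immobile at six hours yet dissolve around twelve, so expect mainly nuclear TDP-43 and few neurite inclusions. Results elsewhere are mixed, so test your strain at 0, 1, 6, 12, 16 and 24 hours, using fresh cohorts because blue imaging light can restart clustering. Meanwhile, move lights-off to just before nine, finish within six hours, and confirm inclusions alongside the chaperone.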